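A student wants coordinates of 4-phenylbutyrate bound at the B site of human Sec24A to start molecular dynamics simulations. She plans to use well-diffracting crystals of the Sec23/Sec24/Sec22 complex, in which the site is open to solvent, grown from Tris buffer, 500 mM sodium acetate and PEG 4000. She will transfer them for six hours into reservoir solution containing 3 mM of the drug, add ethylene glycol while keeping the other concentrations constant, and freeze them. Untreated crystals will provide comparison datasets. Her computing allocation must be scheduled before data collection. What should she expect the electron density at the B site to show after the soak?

For the map to show the drug, it has to reach the B site, occupy a good fraction of the copies and stay there through freezing. Access looks fine, since the site is open and six hours is ample for such a small molecule to diffuse through a crystal. Keeping the drug in the cryoprotectant prevents washout, and 3 mM should be soluble as the salt.

Occupancy is less secure, because an open site need not be an empty one. The B site recognises acidic export signals and C-terminal carboxylates through a cluster of arginines. Phenylbutyrate should bind by mimicking those, with its carboxylate as the anchor and its phenyl group adding a modest hydrophobic contact. But acetate offers the same anchor, and at 500 mM it outnumbers the drug about 170 to one throughout the soak and freezing. The high ionic strength should weaken the attraction further.

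Could the phenyl group overcome that? I would expect roughly millimolar affinity for a fragment this small. If its dissociation constant were 1 mM and acetate's were 50 mM, purely as an illustration, drug occupancy would be about 20 percent, with acetate filling most of the remainder. The untreated crystals would contain acetate too, so the shared carboxylate density would cancel in a difference map, and failed competition would look like a drug that does not bind.

I therefore expect a small, acetate-sized feature beside the arginines, much like the untreated crystals, with weak or absent density for the chain and ring. I think this is more likely than an interpretable complex, though I don't know the actual affinities. She should move the crystals stepwise into an acetate-free soak and cryoprotectant, substituting sodium chloride and raising the drug to tens of millimolar if they tolerate it, with comparison crystals exchanged the same way. She should not schedule the allocation on the assumption that the present soak will deliver coordinates.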